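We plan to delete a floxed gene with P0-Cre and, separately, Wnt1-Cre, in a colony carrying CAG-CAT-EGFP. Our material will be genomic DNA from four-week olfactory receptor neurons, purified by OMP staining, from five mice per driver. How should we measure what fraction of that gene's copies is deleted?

Two drivers with one reporter resemble tests that agree through a common weakness. Different antibodies can likewise favour one wrong blot band, probably because their binding regions overlap.

Here the weakness would be reliance on reporter signal. With either driver, CAG-CAT-EGFP can miss these neurons while labelling adjacent cells, though P0-Cre with ROSA26-lacZ reveals some. Experience is mixed, so people scoring fluorescence should check their reporter.

Your cells, however, are chosen by OMP, and your answer lies in the gene's own DNA. Neither step involves the reporter. Since deleted copies may be rare, use digital PCR to count the deletion junction and the intact floxed allele, and divide deleted copies by the total, with neurons from Cre-negative littermates as the background control.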